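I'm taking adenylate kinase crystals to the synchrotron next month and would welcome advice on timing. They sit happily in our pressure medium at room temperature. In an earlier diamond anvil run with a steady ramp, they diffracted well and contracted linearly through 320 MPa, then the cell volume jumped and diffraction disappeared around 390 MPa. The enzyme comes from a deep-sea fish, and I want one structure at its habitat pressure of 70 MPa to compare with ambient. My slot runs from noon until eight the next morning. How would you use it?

Go straight to 70 MPa and collect that afternoon.

The jump and loss near 390 MPa would matter if you wanted a structure above that pressure. Crystals pushed through a transition can lose order, probably because their molecules do not switch together, and I would then rest one overnight well short of the transition before continuing. Your target is less than a fifth of that pressure, in a range where you already know the crystals behave well, so ordinary settling is enough.

Start with an ambient dataset in the identical medium, so that effects of the medium cannot pass for effects of depth. Load a fresh crystal and approach 70 MPa gently, since anvil cells overshoot easily at the low end. Wait for steady pressure and lattice readings, collect, and measure the pressure again. Take the ruby reference at the same temperature, because the line shift will be small.

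Spend the spare hours on replicate crystals at both pressures. The structural differences will probably be subtle, and replicates will show which ones exceed crystal-to-crystal variation.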